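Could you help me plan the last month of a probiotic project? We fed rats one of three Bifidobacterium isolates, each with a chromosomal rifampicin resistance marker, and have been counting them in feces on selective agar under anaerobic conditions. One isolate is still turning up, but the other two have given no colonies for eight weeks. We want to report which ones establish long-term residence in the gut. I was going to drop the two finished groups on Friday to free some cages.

Your two "finished" groups have been negative only in feces, which measure shedding, while your question concerns residence. Please keep them. Gut contents can hold a strain after that long a gap, sometimes at one or two orders of magnitude above the fecal limit. The evidence comes from limited work on enterobacteria in mice, so your rats need a direct check.

Take all groups to the same endpoint and collect a final pellet from each rat. At necropsy, empty the proximal small intestine, ileum, cecum and colon into separate preweighed tubes, changing instruments between sites. Weigh, homogenize, dilute and plate promptly under your existing anaerobic, selective conditions.

Multiply colonies by the dilution factor and suspension volume, then divide by the product of plated volume and sample mass to get CFU/g. Repeat with one colony for each sample's limit.

Compare the isolates' loads and proportions of positive rats at each site. If a rat has negative feces but a positive segment, confirm the isolate and report carriage without detectable shedding. If nothing grows, report it as undetected at those sites and limits.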